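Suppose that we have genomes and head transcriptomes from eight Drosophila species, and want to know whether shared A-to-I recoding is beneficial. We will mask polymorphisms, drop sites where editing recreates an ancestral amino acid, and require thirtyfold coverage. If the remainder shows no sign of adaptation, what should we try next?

One filter judges present function by history. A state that was once tolerated need not be best now, and evidence predicted by two explanations cannot separate them. Both compensation for a lost G and useful editing predict restored residues, so the filter may have removed the signal.

Put those sites back, and suppose that each simply prefers A or G. Count strongly edited ancestral recoding and synonymous sites (above 10%), N and S, and weak ones (below 5%), Nw and Sw. If weak sites prefer A, and stronger unwanted editing is purged at least as efficiently, at most S × Nw/Sw strong recoding sites prefer A. These should become G at least at the background nonsynonymous rate, and the rest at least at the synonymous rate. A significant shortfall supports adaptation.

Labs' results conflict in cephalopods, and flies may differ, so vary the species sampled and the rule for calling ancestral editing separately.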